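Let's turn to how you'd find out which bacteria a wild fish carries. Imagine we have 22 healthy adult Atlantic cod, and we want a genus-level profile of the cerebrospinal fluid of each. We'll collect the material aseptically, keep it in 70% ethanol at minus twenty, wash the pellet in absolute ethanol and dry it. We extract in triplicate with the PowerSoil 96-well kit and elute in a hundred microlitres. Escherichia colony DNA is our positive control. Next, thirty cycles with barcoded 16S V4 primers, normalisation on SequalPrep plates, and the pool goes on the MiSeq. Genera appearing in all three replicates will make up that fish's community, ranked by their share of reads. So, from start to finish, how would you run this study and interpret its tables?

At first sight, we would simply run the protocol, keep the genera found in all three replicates and call the ranked list each fish's community. But we need to ask how much bacterial DNA we started with. Cerebrospinal fluid from a healthy animal should contain very little, and possibly none. Extraction kits, ethanol, water and PCR reagents carry traces of their own. In a gut sample those traces would be swamped, whereas here they could supply most or all of the template.

None of our safeguards separates the two sources. Aseptic collection doesn't remove DNA from reagents. The triplicates share those reagents, so our three-out-of-three rule retains the most consistent contaminants. The Escherichia control shows that abundant DNA amplifies, and it may leak into neighbouring wells. Normalisation and conversion to read shares then hide how little product there was. We could easily get convincing tables of Ralstonia, Pseudomonas or Sphingomonas from sterile fluid.

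So we change the design before sampling. We take sterile-water field blanks through collection, ethanol storage and washing, scatter several extraction blanks across each plate, add no-template PCR controls, and sequence them all, even without a visible band. We swab the puncture site to recognise carry-over from the fish, and run a diluted mock community to find the input at which background takes over. Before normalising, we measure 16S copies by qPCR in samples and blanks. A genus becomes a candidate only if it clearly exceeds that background, and we then seek confirmation by culture or in situ hybridisation. If fluid and blanks look alike, we report no community detectable above background.

As originally planned, our tables would probably be dominated by contamination, and we could not interpret them as the bacteria of cod cerebrospinal fluid.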